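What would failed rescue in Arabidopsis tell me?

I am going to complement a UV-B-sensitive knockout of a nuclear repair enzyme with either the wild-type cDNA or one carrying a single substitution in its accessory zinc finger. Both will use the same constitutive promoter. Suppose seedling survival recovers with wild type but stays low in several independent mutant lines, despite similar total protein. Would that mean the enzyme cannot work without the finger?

That reading would equate an altered finger with an absent one, and could miss substantial activity without the domain. In Polη-deficient human fibroblasts, ectopic Polη with a point mutation in its ubiquitin-binding zinc finger can accumulate poorly on chromatin and rescue much worse than a nuclear-targeted truncation lacking the finger. Why is unresolved. Your plant enzyme may behave differently, but any substitution can have unintended effects, so check.

Make lines lacking the finger, matched for expression and nuclear localization signals, and expose them beside your point mutant, wild-type and knockout lines. If the deletion removes another motif, mutate that separately in the full-length protein. Confirm that the shortened enzyme retains its core activity, and blot chromatin fractions after UV-B, since total protein does not show where the enzyme is.

If both designs fail despite an active core, the finger is probably needed. If only the deletion rescues, it might be bypassing a real requirement. In that case, describe the requirement as construct-dependent and test a different substitution before claiming more.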